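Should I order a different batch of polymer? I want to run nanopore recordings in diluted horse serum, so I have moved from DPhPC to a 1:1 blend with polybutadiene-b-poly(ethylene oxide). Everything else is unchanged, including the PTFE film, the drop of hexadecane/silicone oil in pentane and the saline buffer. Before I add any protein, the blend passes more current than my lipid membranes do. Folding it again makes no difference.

Best answer: Change your oil first. Pure DPhPC seals with or without silicone oil, but this blend is reported to leak when it is present, and refolding leaves the same oil around the hole. Take a silicone-free chamber and film, apply 4% v/v hexadecane in pentane, and wait two minutes before adding buffer. Prepare your lipid controls that way too. Aim for [I(V) − I(0)]/V below 0.1 nS. The evidence is only qualitative, so try both compositions with both pretreatments, on several membranes each. If only the blend with silicone leaks, keep your polymer.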